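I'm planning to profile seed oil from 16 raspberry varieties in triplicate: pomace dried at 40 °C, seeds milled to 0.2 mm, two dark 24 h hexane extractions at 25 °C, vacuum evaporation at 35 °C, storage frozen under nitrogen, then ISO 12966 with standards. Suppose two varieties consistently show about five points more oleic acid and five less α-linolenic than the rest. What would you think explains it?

A five-point shift is large for fatty acid analysis by gas chromatography, so the question is whether sample preparation could create it in only two varieties. Cold hexane may leave some oil behind, but these fatty acids occur together in mixed triacylglycerols that all dissolve readily. With fine milling and two long extractions, selective recovery should be much too small.

Oxidation deserves a calculation because α-linolenic acid is the most vulnerable component. Raspberry seed oil contains roughly 12% oleic, 53% linoleic and 30% α-linolenic acid. Destroying enough α-linolenic acid to bring it down to 25% would raise oleic acid by only about one point through renormalisation. A five-point rise would need extensive destruction of both polyunsaturates, which is implausible with mild temperatures, darkness, nitrogen storage and a tocopherol-rich oil.

Growing conditions are a more credible contributor. Warmer weather during seed filling generally favours oleic over polyunsaturated acids, and could shift the profile by a few points if these two varieties came from another site or ripened in a different season. Nothing given indicates that, but harvest records would show it.

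The likeliest explanation is a real varietal difference in seed desaturation. FAD2 converts oleic to linoleic acid, and FAD3 converts linoleic to α-linolenic acid, so reduced flow through these steps can raise oleic and lower α-linolenic acid while leaving linoleic little changed. The two varieties can be reported as having higher-oleic oil, probably for genetic reasons, with a second season at a common site establishing how stable the trait is.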